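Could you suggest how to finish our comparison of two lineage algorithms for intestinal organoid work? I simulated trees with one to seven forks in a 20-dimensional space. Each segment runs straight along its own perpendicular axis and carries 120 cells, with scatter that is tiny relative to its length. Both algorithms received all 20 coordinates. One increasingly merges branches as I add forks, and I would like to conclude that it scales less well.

That reading is sound. Such declines become ambiguous when a simulator lets unrelated segments approach each other as trees grow. Your segments occupy separate perpendicular axes and you kept every coordinate, so they stay apart at every size.

Go ahead and calculate normalized mutual information between inferred and true branches, which will register the merging. Check cell ordering along the longest true path too. Plot the scores against fork count, showing variation across random seeds, and report the difference as a limitation of that algorithm on these trees.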